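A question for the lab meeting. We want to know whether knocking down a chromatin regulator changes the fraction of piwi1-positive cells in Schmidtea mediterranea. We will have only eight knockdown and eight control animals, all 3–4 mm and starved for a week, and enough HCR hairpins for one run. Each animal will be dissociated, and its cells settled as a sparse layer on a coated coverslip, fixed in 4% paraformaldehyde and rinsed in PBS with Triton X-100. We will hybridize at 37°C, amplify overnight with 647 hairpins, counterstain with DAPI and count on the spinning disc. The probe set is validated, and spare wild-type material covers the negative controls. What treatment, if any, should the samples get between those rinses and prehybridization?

These are dissociated cells in a sparse layer, already fixed and exposed to Triton, so the probes have only a few micrometres to travel. The microscope will count any cell that emits enough far-red light under the red laser, whether or not it contains piwi1. I need to consider what could add that light or hide it.

Pigment comes to mind first, since whole planarians are normally bleached. In an intact animal it lies over the neoblasts and absorbs light, but here it will mostly be in separate cells or loose granules. Its porphyrins can fluoresce red, although they are excited far better by violet light, so sequential acquisition should keep that contribution small. Peroxide would put RNA and cell attachment at risk for little gain.

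Gut contents could also glow, but a week of starvation should have cleared most food, and aldehyde background is generally weak at this wavelength. Mucus or secretory granules might trap hairpins. However, dissociation and washing should remove most mucus, and sticky cells would show up in the negative controls. Endogenous peroxidase is irrelevant because HCR uses no enzyme.

Could real signal be hidden? Crosslinked protein can restrict access to RNA, which is one reason to digest whole mounts with proteinase K. Here the transcript is abundant, the probes are short, and neoblasts have only a thin rim of cytoplasm. Digestion could strip that rim or detach some cell types preferentially, changing the very fraction I want. Ethanol would probably be harmless, but the detergent should already have opened the membranes.

I would give the samples no further treatment and go straight from the rinses into prehybridization buffer, keeping the coverslips wet. My one precaution would be to set the positive threshold using wild-type coverslips given hairpins without probes in the same run, then apply it unchanged to all sixteen animals. I am fairly confident this will give countable signal, and extra processing seems likelier to distort the result than improve it.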